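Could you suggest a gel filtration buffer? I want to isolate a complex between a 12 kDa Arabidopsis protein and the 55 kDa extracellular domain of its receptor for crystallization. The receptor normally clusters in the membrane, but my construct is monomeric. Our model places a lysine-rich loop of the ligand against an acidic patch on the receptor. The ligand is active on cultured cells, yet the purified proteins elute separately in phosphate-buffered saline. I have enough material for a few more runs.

Most people would drop to 50 mM NaCl, but that can still be ten times too much. Salt screens your charged interface while the column dilutes and separates the partners. Such a complex may hold at 5 mM and mostly fall apart at 10 mM, although evidence for those thresholds is thin.

Dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and equilibrate the column in it. Leave out phosphate, which adds too much ionic strength. Mix two moles of ligand per mole of receptor, leave on ice for five minutes, and inject only if nothing precipitates.

Look for co-elution by SDS-PAGE against runs of each protein alone. Free ligand may stick to the resin, which is acceptable, but its missing peak proves nothing. Recover it with high salt and re-equilibrate thoroughly. As material allows, find your own limit at 10, 20, 50 and 150 mM NaCl.

Low salt also favors nonspecific binding, so confirm by microscale thermophoresis in running buffer with 0.05% Tween 20, ideally including a charge-neutralized loop mutant. Whether clustering sustains this contact on cells needs separate testing.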